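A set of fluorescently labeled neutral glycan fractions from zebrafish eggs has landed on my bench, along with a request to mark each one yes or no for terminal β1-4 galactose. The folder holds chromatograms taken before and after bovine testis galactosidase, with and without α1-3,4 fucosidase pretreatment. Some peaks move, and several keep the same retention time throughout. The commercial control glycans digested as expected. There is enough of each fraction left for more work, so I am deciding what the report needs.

The telling detail is that peaks from zebrafish eggs ignored both enzymes. That could mean no galactose, but it is also how a Lewis x antenna behaves when capped with a second, β1-4-linked galactose. The bovine enzyme leaves that cap in place, and the cap keeps the fucosidase from working. Ordinary controls lack the cap, so their success cannot justify a "no."

I need compositions by LC-MS first. After allowing three hexoses for the core and one per antenna, I will treat any surplus as a possible cap, remembering that mannose or different branching could explain it. Then I will look by MS/MS for a Hex2HexNAc1dHex1 antenna fragment.

Linkage requires standards, methylation analysis and NMR, or a β1-4-specific enzyme that I have tested on known Galβ1-4Gal. The pneumococcal galactosidase might serve, but I cannot assume so.

I will write "present" where linkage-specific digestion or structural evidence shows it, and "absent" only where it is excluded for every peak in the fraction. Everything else goes down as "resistant, unresolved."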